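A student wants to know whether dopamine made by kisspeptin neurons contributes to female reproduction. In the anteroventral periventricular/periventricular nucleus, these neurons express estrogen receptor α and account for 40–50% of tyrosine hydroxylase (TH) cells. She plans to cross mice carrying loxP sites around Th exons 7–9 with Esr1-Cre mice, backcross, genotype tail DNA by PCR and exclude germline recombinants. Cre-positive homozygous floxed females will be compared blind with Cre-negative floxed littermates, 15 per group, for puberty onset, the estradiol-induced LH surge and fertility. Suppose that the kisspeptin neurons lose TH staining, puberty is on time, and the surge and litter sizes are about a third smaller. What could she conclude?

She could conclude that the Cre-positive floxed females have a smaller surge and smaller litters, but she could not attribute this to dopamine from kisspeptin neurons.

Esr1-Cre deletes Th in any cell that has expressed estrogen receptor α, even transiently during development. That includes neighboring TH neurons without kisspeptin, many arcuate dopamine neurons, and subsets of brainstem noradrenergic neurons, which also need TH to make their transmitter. These populations could readily produce the same result. Arcuate dopamine restrains prolactin, and excess prolactin suppresses LH release and fertility, while brainstem noradrenaline helps drive the surge.

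Loss of TH staining in kisspeptin neurons confirms that deletion occurred there, but says nothing about where else it occurred. Blinding, littermate controls and excluding germline recombinants do not resolve this, because the additional deletions occur only in the experimental group.

She should repeat the cross with Kiss1-Cre, including Cre-only controls. In the existing mice, serum prolactin and TH staining in the arcuate nucleus and brainstem would help assess the alternative explanations.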